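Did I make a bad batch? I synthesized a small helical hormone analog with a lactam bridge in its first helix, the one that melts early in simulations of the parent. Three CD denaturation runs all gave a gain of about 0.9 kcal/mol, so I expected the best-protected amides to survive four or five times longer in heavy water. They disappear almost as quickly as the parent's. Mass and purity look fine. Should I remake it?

Probably not. Ellipticity counts every helix, so securing a floppy one can move the titration and inflate a two-state estimate, however reproducible. Your slowest amides report only the last structure to open.

Match conditions and check for self-association. Then, in the EX2 regime, calculate the global gain from those amides as RT ln(PF_analog/PF_parent), where PF is the intrinsic rate divided by the observed rate.

This explanation has limited support, so test it around the lactam. Look for larger protection gains, sharper amide lines and slower proteolysis.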